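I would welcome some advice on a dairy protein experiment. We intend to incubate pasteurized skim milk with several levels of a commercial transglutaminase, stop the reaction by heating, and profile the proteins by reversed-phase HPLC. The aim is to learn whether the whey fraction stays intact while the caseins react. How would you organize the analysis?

Put non-reducing SDS-PAGE at the centre of it. In pasteurized skim milk given Activa YG at 1–3 U/g protein for 30 minutes at 50 °C, whey monomer bands fade with increasing dose, although the HPLC peaks can rise. Whether other preparations or conditions do this is unsettled, but begin with the same check. Carry enzyme-free milk through identical incubation and heating, run it beside every dose at equal loading, and compare the whey bands. Accept undiminished peaks as evidence of preservation only when those bands are undiminished too.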